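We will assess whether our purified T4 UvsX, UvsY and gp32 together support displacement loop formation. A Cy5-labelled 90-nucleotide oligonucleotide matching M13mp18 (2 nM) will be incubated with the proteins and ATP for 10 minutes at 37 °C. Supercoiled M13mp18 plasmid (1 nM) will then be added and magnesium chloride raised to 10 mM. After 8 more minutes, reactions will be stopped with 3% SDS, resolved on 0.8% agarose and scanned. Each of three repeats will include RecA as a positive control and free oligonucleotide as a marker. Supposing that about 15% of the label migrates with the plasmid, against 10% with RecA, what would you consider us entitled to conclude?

Your free oligonucleotide marker doesn't show what the two DNAs do together without protein, and negative supercoiling does favour spontaneous strand uptake. However, 15% of the label is 0.3 nM, or about 30% of the plasmid. Reaching that in eight minutes needs a rate constant of roughly 400,000 per molar per second, comparable to annealing two free strands. Invasion of an intact duplex at 37 °C is far slower, especially with 10 mM magnesium stabilising it. Complementary single-stranded M13 or alkali-denatured plasmid could anneal faster, but would need to make up around a third of your preparation, which is unlikely for a clean supercoiled stock.

The label could also be held to the plasmid by protein, since you have no protease step and magnesium encourages nucleoprotein aggregation. But 3% SDS should readily strip these noncovalently bound proteins, and residual aggregates would tend to smear or stay in the well. Cy5 is somewhat hydrophobic and stacks on DNA ends, but far too weakly to tether an oligonucleotide through electrophoresis.

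The remaining steps could lose some product. ATP turnover lets recombinases dismantle D-loops as well as make them, and nicking or a warm gel can release the oligonucleotide. SDS leaves base pairing and supercoiling intact, though, so joints should survive an ordinary agarose run. These losses could affect the relative yields but would not create the band.

You would be entitled to conclude that your UvsX, UvsY and gp32 together support D-loop formation, converting about 30% of the plasmid against about 20% for RecA, assuming one oligonucleotide per plasmid. A protein-free lane would document the background, which I expect to be slight. The result doesn't establish that all three proteins are required, or that the T4 system is intrinsically better than RecA, since you are comparing one time point under one set of conditions.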